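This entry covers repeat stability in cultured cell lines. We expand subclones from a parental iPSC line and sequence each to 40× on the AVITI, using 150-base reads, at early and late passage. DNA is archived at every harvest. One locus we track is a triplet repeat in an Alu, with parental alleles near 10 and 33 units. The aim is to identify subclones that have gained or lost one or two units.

1. Use the AVITI genomes for SNP haplotypes. Although the longer allele fits in a read, few reads span it with mappable flanks, and standard callers may miscount it in most samples.
2. Commit the parent and every harvest to long-read amplicon sequencing. Selecting only suspicious calls is unsafe, because wrong calls can look clean.
3. Amplify from unique sequence beyond the Alu and run a gel, so that you have band sizes to compare with calls.
4. Collect about 3,000 nanopore reads across the repeat per sample. This can support a consensus for both alleles, although no minimum is established.
5. Basecall all passages with the same model. A model change can mimic a length change, however deep the data.
6. Run TRGT with identical boundaries and inspect the reads, because PCR stutters and favors the shorter allele.
7. Confirm a subset by capillary sizing before reporting exact counts, since offsets vary between setups.

Evidence on short-read error comes from a single locus. Test any proposed shortcut against validated amplicon counts before adopting it.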